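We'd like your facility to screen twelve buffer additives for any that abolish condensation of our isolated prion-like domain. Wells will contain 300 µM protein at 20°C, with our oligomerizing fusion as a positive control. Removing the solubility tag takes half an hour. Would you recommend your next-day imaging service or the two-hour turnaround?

Your hits will be defined by nothing happening, with a much stronger sample vouching for the assay. In such designs, mere slowness can pass for absence. Molecules that redirect RNA splicing, for example, can seem inactive in lab-grown retina when checked after days, because there they take weeks.

Here the fusion could condense promptly while every test well stayed clear, making useless additives look like hits.

Choose next-day imaging. Weak prion-like constructs can show nothing for 10–12 hours after full cleavage and still form droplets, probably because of slow nucleation. Include additive-free wells of the isolated domain, and confirm cleavage in each additive. We'll seal the plate on adding protease, hold it at 20°C, and score everything together at 16 hours, then at 24. We'll call hits only once your additive-free wells contain droplets.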